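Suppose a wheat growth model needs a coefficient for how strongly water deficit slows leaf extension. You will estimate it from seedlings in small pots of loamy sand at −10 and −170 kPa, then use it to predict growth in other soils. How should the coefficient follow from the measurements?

A simple slope would charge the entire slowdown to water. Yet drying this soil can about triple its penetration resistance, and such resistance stunts wheat given ample water and nitrate.

With nutrients matched, write approximately ΔG = aΔψ + bΔR, for growth G, matric potential ψ and resistance R. Your slope is then a + bΔR/Δψ, whereas you want a. The second term's size is unsettled, and these two treatments cannot isolate it.

Measure root-zone R with a penetrometer alongside ψ, and enter the slope as a drying coefficient for this soil only.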